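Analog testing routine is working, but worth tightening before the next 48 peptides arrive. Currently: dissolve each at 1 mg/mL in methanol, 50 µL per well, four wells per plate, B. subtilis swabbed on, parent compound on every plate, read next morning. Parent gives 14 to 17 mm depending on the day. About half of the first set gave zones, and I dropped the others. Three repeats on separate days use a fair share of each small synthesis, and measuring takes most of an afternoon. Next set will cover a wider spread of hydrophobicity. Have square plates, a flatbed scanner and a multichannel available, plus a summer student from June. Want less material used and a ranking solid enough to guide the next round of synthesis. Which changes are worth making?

The change most worth making is to replace the single 50 µg dose with a dilution series, ideally ranking by broth microdilution MIC. Zones reflect diffusion as well as potency, so a wider spread of hydrophobicity will make them misleading. A hydrophobic peptide can also give no zone at a load like yours yet inhibit well at a tenth of it. It's unclear how common that is, so check the parent and the analogs you dropped at 0.05, 0.5, 5 and 50 µg, each in 50 µL. Retest them in broth too, since some may be active but unable to move through agar.

Make stocks at 3.2 mg/mL in DMSO, which evaporates far less than methanol. Dilute twofold in DMSO with the multichannel, then transfer 2 µL into 98 µL of inoculated Mueller-Hinton broth at about 5 × 10^5 CFU/mL. Ten steps cover 64 to 0.125 µg/mL at a constant 2% DMSO, leaving two columns for solvent growth controls and sterile blanks. Use polypropylene plates to limit sticking, and read every well after 16 to 20 hours, by eye if necessary. Note any precipitation, which can look like growth.

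Starting each series with 10 µL of stock uses about 100 µg over three days, compared with at least 150 µg now, or 600 µg if all four wells are replicates. With seven analogs and the parent per plate, all 48 fit on seven plates. Run everything twice on separate days, and save the third run for contenders and disagreements.

Rank by geometric mean MIC relative to the parent, in molar units. Treat twofold differences as ties and fourfold as worth acting on, and separate the leaders with finer dilution steps. Check their purity and concentration before basing syntheses on them, as weighing errors and counterions can reorder close results. I'd also run a haemolysis assay on the best ten if selectivity matters, because hydrophobicity often raises toxicity along with potency.

If you'd rather keep an agar screen, spot 5 µL dilutions on square plates with a seeded overlay of fixed volume, scan them and score the most dilute clear spot, even if stronger ones are blank. That is cheap and quick, though still somewhat affected by diffusion. Start near the parent's best dose, but run the full range before calling anything inactive.

Before the peptides arrive, trial the broth method on the parent and six old analogs, including some zone negatives. The student can then inherit a tested protocol and plate map.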